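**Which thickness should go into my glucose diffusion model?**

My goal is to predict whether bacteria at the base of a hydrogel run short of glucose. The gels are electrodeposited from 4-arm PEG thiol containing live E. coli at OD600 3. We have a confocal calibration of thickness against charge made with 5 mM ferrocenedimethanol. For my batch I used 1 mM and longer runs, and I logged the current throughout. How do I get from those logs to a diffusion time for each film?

The usual route is to integrate the current and read thickness from the calibration, but that could greatly overestimate your films. With live E. coli, mediator concentrations below roughly 2 mM pass charge while building very little gel. The cells probably convert oxidized mediator back to its reduced form, and extra time helps only when supply comfortably outruns that loss.

Diffusion time scales as L²/D, where L is thickness and D is glucose diffusivity in the gel. A fivefold error in thickness therefore becomes a 25-fold error in your answer.

Repeat your conditions with about 0.1% of the PEG fluorescently labeled, rinse, and measure L from the polymer signal in confocal stacks. Plot it against Q = ∫I dt, keeping concentrations apart. This check matters because the threshold is known for only one formulation and runs of up to two minutes. If the 1 mM curve is flat, remake the films at 5 mM and +0.8 V, where a minute should give around 60 µm. Then use measured thicknesses and cell counts to model diffusion and glucose uptake.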